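How can less sample give more signal? I have been reading about PCR for a respiratory bacterium in sheep. Nasal swab extracts that test negative can turn positive when diluted tenfold, because an inhibitor, possibly the mass of other DNA, is thinned out.

Stained tissue poses a related problem. Chemically preparing its proteins for digestion in the raw lysate gives few peptides, probably owing to leftover eosin dye, while washing them first restores the yield. Each time, the target's companions spoil the reaction that should reveal it.

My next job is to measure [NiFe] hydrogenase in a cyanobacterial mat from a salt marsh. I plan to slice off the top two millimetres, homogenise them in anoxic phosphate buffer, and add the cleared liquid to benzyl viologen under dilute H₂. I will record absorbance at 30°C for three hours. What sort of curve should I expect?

I too would be feeding a reaction an unrefined sample, with everything that might hold it back. My cleared liquid matches the swab extract or stained lysate, and small inhibitors or residual oxygen might do the damage. I suspect I would see a low rate and an early plateau, and underrate the mat.

Extracts of cultured cyanobacteria can quit at around thirty minutes even when kept anoxic. Their remedy resembles washing more than dilution, with a thiol step I couldn't have guessed, and it roughly doubles the top rate while prolonging activity. So I will desalt anaerobically and add fresh reduced glutathione to 2.5 mM. Since mats are untested, I will run untreated, desalted and desalted-plus-glutathione portions at equal protein, looking for a steeper, longer trace in the last.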